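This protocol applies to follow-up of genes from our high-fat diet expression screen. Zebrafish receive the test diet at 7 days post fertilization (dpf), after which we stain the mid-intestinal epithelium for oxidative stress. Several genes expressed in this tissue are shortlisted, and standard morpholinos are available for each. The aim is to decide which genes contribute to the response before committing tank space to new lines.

Deliver the morpholinos by immersion. An egg injection loses most of its effect by this age and can make a relevant gene look unimportant. Steps 1–3 matter most.

1. **Transfer 6 dpf larvae to fish water containing 20 µM morpholino.** A 3 ml well takes 60 nmol. No carrier or gavage is required, because specialized mid-intestinal enterocytes engulf luminal fluid and enough oligo gets beyond their endosomes to reduce expression. Give siblings a matched control.
2. **Wait 24 hours, then feed with the oligo present until collection.** Activity after removal has not been established. Stable proteins need about 48 hours of exposure, as existing protein must turn over.
3. **Score the pinocytic segment alone.** Knockdown cannot be assumed in the anterior intestine or other organs, and including them dilutes the effect.
4. **Verify where the oligo goes.** Fluorescein-tagged oligo should coincide with histochemical staining for horseradish peroxidase (10 mg/ml for two hours), which identifies the pinocytic region. Cytometry should detect it in cytokeratin-positive epithelium but not in neutrophils or macrophages.
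5. **Quantify each knockdown.** Few targets have been validated, and other ages are untested. For splice blockers, sort fluorescein-positive cells from 50–100 pooled intestines and run quantitative RT-PCR against tagged-control cells. Assay protein for translation blockers.
6. **Include a positive control to show that delivery works.** Bathe GFP-expressing larvae in anti-GFP morpholino for 48 hours, without fluorescein, which would obscure the change. Multiply area by mean background and subtract this from integrated density. Expect partial dimming.
7. **Confirm each hit.** A second, independent oligo and a dose series spanning 20 µM test specificity and set the working dose. Food containing fluorescent microspheres reveals whether eating or transit has changed.
8. **Record negatives as unresolved.** The remaining protein may be sufficient for the response. Use genetic methods when complete or gut-wide loss is needed.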